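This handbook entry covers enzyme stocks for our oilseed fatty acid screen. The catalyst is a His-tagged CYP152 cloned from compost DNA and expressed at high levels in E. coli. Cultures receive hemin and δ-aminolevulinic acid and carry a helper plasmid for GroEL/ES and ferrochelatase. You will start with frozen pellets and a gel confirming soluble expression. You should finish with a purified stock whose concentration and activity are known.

Book an extra day for loading the lysate with heme. Even supplemented cells can leave around half of an overexpressed CYP152 empty, and nickel resin collects empty and loaded enzyme alike.

1. Lyse in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Centrifuge to clear debris.
2. Add polyethylenimine to 0.1% (v/v) to precipitate nucleic acids. Spin and retain the supernatant.
3. Assay total protein, because the dose depends on it: hemin (mg) = 0.02 × protein (mg/mL) × volume (mL). Thus 50 mL at 18 mg/mL takes 18 mg.
4. Add the hemin. It dissolves poorly in neutral water, so general practice is to dissolve it freshly in a little dilute NaOH, stir it in dropwise and recheck the pH.
5. **Incubate for 16 hours.** This matters most, because much of the empty enzyme can still bind heme. Expect about 1.5 times the holoenzyme, even after overnight losses. Gentle mixing in darkness at 4 °C is a sensible, untested precaution.
6. Spin again so that precipitate cannot clog the column.
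7. Bind to Ni-NTA, wash with 50 mM imidazole and elute with 250 mM. Desalt into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. Both columns clear surplus hemin.
8. Measure heme by pyridine hemochromagen and protein by Bradford, then divide moles of heme by moles of enzyme. Accept about 75%, since another incubation is unlikely to help.
9. Look for a Soret peak at 415-416 nm and bands near 536 and 571 nm. Confirm that fatty acid shifts absorbance toward 390 nm and measure turnover per heme, because the heme assay also counts nonspecifically bound hemin.

The recipe has narrow support and is not optimized. On your first batch, purify an untreated portion too, and compare occupancy and total activity.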